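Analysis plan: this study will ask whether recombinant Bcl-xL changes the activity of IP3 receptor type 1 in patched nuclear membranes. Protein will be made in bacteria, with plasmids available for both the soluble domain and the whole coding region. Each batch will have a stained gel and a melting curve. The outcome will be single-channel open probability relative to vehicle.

The primary comparison will be full-length protein, residues 1–233, against vehicle. The soluble domain alone would give a false negative, because it has no detectable effect at 1 µM, where full-length protein inhibits. Neither a good melting curve nor the activity of purified anchorless Bcl-2 will justify substituting it. Truncated Bcl-xL is actually the more heat-stable form.

Full-length batches must pass two checks. Intact mass must confirm the tail, since bacterial clipping escapes ordinary gels. The protein must also inhibit liposome dye release when titrated at 8–500 nM against 100 nM Bax and 20 nM cBid, normalized to release without Bcl-xL.

Both constructs will be recorded at matched doses, including 1 µM, with 200 nM Ca²⁺, 5 mM ATP and 1 µM IP3, since 10 µM IP3 hides inhibition. We will also use 100 nM IP3 to check for sensitization, which remains disputed.

If neither works, we will review liposome activity, agonist dose and a purified anchorless Bcl-2 control. Equal effects will permit the truncation under these conditions. If only full-length works, we will adopt it and test higher doses before describing the truncation as inactive.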